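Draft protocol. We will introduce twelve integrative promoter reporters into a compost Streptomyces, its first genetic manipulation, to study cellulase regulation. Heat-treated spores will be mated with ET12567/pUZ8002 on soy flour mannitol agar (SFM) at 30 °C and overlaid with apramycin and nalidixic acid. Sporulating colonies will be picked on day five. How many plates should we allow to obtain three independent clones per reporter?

Comments. The plate number depends on a yield, and that yield is being assumed from conditions developed for other strains. An untested recipient may respond quite differently, and replicates of an unsuitable condition all fail together.

Here every plate shares one agar. For unknown reasons, an isolate can grow on SFM yet give no exconjugants there, while giving plenty on casein starch agar. You could lose all twelve matings and blame the constructs. The single donor and early picking could cost further clones. Evidence for the alternatives is narrow, so measure the yield with one reporter first.

1. Pour SFM and casein starch agar (10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7), both with 10 mM MgCl₂.
2. On each, test your donor and the methylating S17-1, which can yield over tenfold more. Include controls with donors lacking the reporter plasmid.
3. Overlay after 14–20 hours and keep the plates for at least ten days.
4. Restreak shiny, nonsporulating colonies on selective agar without added magnesium or calcium, since they may be true exconjugants. Confirm integration by PCR.
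5. Calculate the plates needed from the confirmed colonies per plate in the best combination.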